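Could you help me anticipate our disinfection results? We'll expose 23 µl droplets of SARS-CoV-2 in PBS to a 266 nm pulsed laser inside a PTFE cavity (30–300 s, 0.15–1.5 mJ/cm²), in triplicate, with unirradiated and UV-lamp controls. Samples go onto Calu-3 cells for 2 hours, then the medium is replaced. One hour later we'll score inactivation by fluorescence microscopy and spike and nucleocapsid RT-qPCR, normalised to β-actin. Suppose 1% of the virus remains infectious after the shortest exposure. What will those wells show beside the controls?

The readout comes only three hours after virus first meets the cells. That is around the start of detectable RNA synthesis, before substantial new protein or progeny appears in Calu-3 cells. The main question is therefore how much signal comes from the inoculum itself.

At these doses, 266 nm light inactivates chiefly by damaging RNA, leaving particles largely able to bind and enter cells. One lesion in a 30,000-base genome can prevent replication, yet a roughly 100-base amplicon will nearly always escape. At 1% survival there are about five lethal hits per genome, so only around 2% of such targets would contain one. Antibodies, if used for the fluorescence, will likewise recognise inactivated particles. Replacing the medium removes free virus but leaves bound and internalised material, and β-actin corrects only for cell input. This background is likely to swamp the survivors' contribution.

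The other materials matter less. PBS absorbs little at 266 nm, and a 23 µl droplet should barely evaporate or warm during the shortest exposure. PTFE reflects UV and can raise the delivered dose, but that is already included in the stated survival. Surface losses should be shared by identically handled controls.

Missing the survivors could in principle overstate disinfection. That would require a strong replication signal in the untreated wells and an apparently clean background in treated ones. So early, microscopy may be faint everywhere, while persistent input RNA will make qPCR understate inactivation.

The shortest-exposure wells will probably resemble both the lamp and unirradiated controls, with weak or punctate staining and substantial viral RNA. Early replication may put the unirradiated wells somewhat ahead, but the 6.6-cycle shift expected for a hundredfold reduction is unlikely, and 1% survival will be indistinguishable from none. Inactivation should be measured by plaque or TCID50 assay, supported if desired by readings at 24–48 hours against the three-hour baseline.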